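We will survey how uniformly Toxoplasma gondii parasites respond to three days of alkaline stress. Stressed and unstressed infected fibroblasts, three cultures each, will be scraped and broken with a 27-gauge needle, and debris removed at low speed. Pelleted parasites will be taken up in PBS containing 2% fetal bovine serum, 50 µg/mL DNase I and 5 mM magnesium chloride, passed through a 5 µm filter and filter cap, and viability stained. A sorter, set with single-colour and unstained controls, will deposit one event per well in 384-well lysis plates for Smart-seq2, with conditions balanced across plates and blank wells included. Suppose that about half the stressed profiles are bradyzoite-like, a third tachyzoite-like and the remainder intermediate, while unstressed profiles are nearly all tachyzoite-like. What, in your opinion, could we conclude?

You could conclude that the response to three days of alkaline stress is markedly uneven. Among the viable parasites recovered, about half have adopted a bradyzoite-like programme, a third remain tachyzoite-like, and roughly a sixth show partial conversion. The nearly uniform unstressed samples tie this diversity to the treatment.

The intermediate group prompts the question of whether some wells received two parasites, since a tachyzoite paired with a bradyzoite could look partly converted. However, if the population contained only those two types in about the observed ratio, only around half of random pairs would be mixed. Roughly a third of all sorted events would then have to be doublets to explain the intermediates, and more if parasites stayed attached to similar neighbours from the same vacuole. That is implausible after needle disruption, DNase treatment, 5 µm filtration and single-event sorting. A doublet rate of a few percent would contribute only a percentage point or two of mixed profiles. Pairing also blurs differences between cells, so it could not create the two distinct main populations.

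The rest of the design supports this reading. Balancing conditions across plates prevents plate effects from posing as a stress response, blanks reveal background contamination, and three cultures let you report how much the proportions vary. This is a sound snapshot of heterogeneous differentiation, with bradyzoite-like, intermediate and tachyzoite-like parasites coexisting under the same stress.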